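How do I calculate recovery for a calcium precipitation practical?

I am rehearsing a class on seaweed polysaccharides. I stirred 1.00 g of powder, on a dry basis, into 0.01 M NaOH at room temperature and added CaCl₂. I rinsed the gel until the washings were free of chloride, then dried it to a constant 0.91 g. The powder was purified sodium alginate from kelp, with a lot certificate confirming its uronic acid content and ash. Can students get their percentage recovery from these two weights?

Weights like yours arise because calcium ions link dissolved alginate chains into a gel, which is collected along with anything else that comes down. What the dry mass means therefore depends on what was in the beaker.

If the beaker holds a weak acid or alkali extract of brown seaweed, it may contain fucoidan and other material but very little alginate. Calcium still produces a pellet, and counting all of it as alginate can inflate the answer several times over. Those pellets need sugar analysis before they can be named.

Your beaker held purified alginate of certified composition. The dilute NaOH merely dissolved it, and there was no tissue to supply other polysaccharides. You have also rinsed away the excess salt, so go ahead and use the weights.

Mass recovery is 100 × 0.91 ÷ 1.00, or 91%. Exchanging two sodium ions for one calcium ion makes the polymer only about 1.5% lighter, which hardly matters for a class exercise. Have students report dry calcium alginate recovered per gram of dry sodium alginate used.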